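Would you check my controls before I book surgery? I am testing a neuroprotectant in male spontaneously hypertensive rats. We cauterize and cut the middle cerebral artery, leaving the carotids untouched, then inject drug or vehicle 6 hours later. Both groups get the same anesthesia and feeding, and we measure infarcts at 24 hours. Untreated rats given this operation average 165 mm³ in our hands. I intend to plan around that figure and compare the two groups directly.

Your plan is sound. Extra controls matter when an artery is reopened late: in this strain, release at 6 hours can yield about 1.5 times the permanent infarct, although release at 2 to 4 hours matches it. Reports of that are mixed, so check it locally if you ever add reopening. Your arteries are cut, however, and the injection restores no flow through them. Plan around 165 mm³ and your own standard deviation, randomize the rats, and compare drug with concurrent vehicle as you intended.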